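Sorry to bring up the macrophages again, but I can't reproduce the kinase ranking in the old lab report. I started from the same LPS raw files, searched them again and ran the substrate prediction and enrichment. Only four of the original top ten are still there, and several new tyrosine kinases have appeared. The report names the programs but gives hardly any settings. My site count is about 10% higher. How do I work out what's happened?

My best bet is different prediction or enrichment settings, with the new search second. If the old site table survives, run it through your current analysis. Recovering the old ranking implicates the search or site processing, while failure points downstream.

- Vary the score cutoff, background and predictor version one at a time. Newer releases may have added tyrosine kinases.
- Inspect the sites behind the new hits, requiring five substrates each and a tyrosine-only background. If they share most of their sites and you used GPS 5.0, try a looser cutoff, since strict ones increase overlap among its tyrosine kinases and can make distant relatives appear together.
- Check localisation filtering (usually 0.75), match between runs and the FASTA, which could explain the extra 10%. Old parameter files often sit beside the raw data.

Compare full rankings by family too, since close relatives swap places easily. If the original settings are lost, document yours and trust the kinases that persist across reasonable choices.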